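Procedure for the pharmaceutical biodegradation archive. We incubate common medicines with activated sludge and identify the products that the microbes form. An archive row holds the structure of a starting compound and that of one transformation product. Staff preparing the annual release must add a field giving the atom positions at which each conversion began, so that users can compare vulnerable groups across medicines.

A quick pass through RXNMapper can mark untouched carbonyls as degradation sites. Our rows omit oxygen and other donors, and the likely fault is that old atoms get mapped onto new ones.

1. Keep only single transformations, excluding chiral inversions, because other cases are out of scope. Normalise tautomers and charges to prevent false differences.

2. Match structures by maximum common substructure (MCS), leaving added atoms unmatched. This should give roughly a third as many partly right labels as RXNMapper. Learned mappers differ, however, and LocalMapper is a fair alternative.

3. Sort rows by heavy-atom count and subgraph containment, since finding the starting site requires different rules for each class.

4. Where the product grows and contains the substrate, mark atoms with new neighbours, using the carboxyl carbon for carnitine conjugation. Screen for glutathione beforehand, as it can alter bond orders, and mark its sulfur's attachment atom.

5. Where the product shrinks and fits inside the substrate, mark the carbon leaving at the cut. If a heteroatom leaves, mark the neighbour left behind. Hydrolysed esters take the carbonyl carbon, or the phosphorus or sulfur if inorganic.

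6. Class the remainder as complex and prioritise them for review, as they are least reliable. Oxidative dehalogenation takes the halogen-bearing carbon. Identical skeletons take atoms with altered hydrogen count or charge. Otherwise, relax the MCS and mark altered environments. Epoxide hydrolysis takes both carbons, and lactone hydrolysis takes the carbonyl carbon.

7. Include symmetric equivalents and store each rule's name, so repeated mistakes can guide new rules.

8. Audit a random sample, because performance on sludge data is not assured. Use n = 1.96²p(1−p)/e², giving about 140 for anticipated accuracy p = 0.9 and margin e = 0.05. Tally exact, partial and neighbour-only agreement separately, since overlap conceals surplus sites. Examine partial cases for substrate atoms placed in added groups.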